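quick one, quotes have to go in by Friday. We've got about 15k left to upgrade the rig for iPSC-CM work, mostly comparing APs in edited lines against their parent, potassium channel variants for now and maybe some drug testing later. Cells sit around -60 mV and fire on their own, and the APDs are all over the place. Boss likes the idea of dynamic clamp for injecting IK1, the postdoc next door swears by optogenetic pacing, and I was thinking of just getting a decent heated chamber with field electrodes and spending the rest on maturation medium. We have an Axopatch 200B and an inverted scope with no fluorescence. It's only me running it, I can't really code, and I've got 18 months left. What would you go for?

I'd get the heated chamber with an inline heater (35 to 37 °C), and put the rest towards ready-made dynamic clamp. At -60 mV, pacing alone leaves sodium channels largely inactivated and the APDs scattered. Injected IK1 holds cells near -80 mV and quiets them, so you can pace at 1 Hz through the pipette without field electrodes.

Ask for quotes including installation, a built-in IK1 model, a trial, and confirmed compatibility with your 200B and digitiser. Scale IK1 to capacitance identically across lines.

If it's over budget, or your variants affect IK1 itself, buy the heater and maturation medium, and use steady holding current with pipette pacing. Optogenetics would cost you months without fixing the resting potential. Either way, perforated patch will reduce APD drift. Record a minute or two of spontaneous firing before injecting any current and compare those APDs too, since pacing may hide hERG variant effects that depend on diastolic drift.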